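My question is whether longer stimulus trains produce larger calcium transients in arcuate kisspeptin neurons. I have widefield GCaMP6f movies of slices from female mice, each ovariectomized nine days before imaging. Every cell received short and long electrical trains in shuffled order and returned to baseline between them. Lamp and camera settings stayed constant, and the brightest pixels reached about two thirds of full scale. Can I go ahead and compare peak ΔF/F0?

Yes, you can. Shared settings become risky when a comparison spans intact and gonadectomized mice, because removing the gonads can multiply these neurons' resting brightness and cause clipping under light chosen for intact tissue. Your mice share one hormonal state, each cell is its own control, and your peaks stayed within range. Subtract background, take F0 from the quiet period before each train, and calculate (peak − F0)/F0. Then find each cell's difference between long and short trains, average those differences within each mouse, and test them across mice.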